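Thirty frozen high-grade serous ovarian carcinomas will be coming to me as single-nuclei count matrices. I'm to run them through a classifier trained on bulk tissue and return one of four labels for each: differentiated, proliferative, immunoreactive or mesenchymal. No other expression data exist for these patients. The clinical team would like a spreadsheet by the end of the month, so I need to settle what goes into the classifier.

Summing everything is the natural input, but there are cancers in which normal nuclei sometimes drag that sum away from the tumor's bulk profile, and a malignant-only sum fits better. The evidence is mixed between labs and doesn't establish a benefit for this classifier, so I'll run both and see whether the labels change.

I can't just discard the normal nuclei. The immunoreactive and mesenchymal labels draw heavily on immune and stromal expression, which is exactly what I'd be throwing out.

I'll find malignant nuclei using markers such as PAX8, and confirm them through inferred copy number. Then I'll add up each patient's counts with and without the other nuclei, apply the classifier's required normalization to both sets, and classify them separately.

The spreadsheet will show both labels and the fraction of normal nuclei. Having no bulk data to break ties, I'll accept the labels that coincide. Where they split, I'll look at which normal cells are present and which cells express the subtype markers, note that beside the patient, and enter the call as uncertain.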